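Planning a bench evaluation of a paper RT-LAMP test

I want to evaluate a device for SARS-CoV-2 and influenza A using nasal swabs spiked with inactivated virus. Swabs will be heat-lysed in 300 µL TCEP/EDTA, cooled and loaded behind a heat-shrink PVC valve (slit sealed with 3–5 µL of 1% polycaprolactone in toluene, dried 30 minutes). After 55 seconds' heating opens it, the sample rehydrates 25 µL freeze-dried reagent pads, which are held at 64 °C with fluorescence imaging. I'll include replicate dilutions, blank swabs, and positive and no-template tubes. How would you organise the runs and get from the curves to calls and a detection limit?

Run a range-finding series, fix your calling rules, then confirm the detection limit for each virus on fresh devices.

1. Test threefold dilutions with three to five swabs per level, using quantified virus in negative nasal matrix. Randomise across days and device lots, with blank swabs and both control tubes in every run.
2. Subtract each pad's early baseline after rehydration. Set a fluorescence threshold from the blanks, such as their mean plus five standard deviations, and a cutoff time before nonspecific amplification appears.
3. Call a pad positive when a sustained sigmoidal rise crosses the threshold before the cutoff. Record failed valves, incomplete wetting and failed controls as invalid, and report their frequency.
4. With the rules locked, test 20 blinded swabs at the candidate limit and neighbouring levels, plus at least 20 blanks. Report the lowest level giving at least 19 of 20 positives, in copies per swab, with a probit estimate and confidence interval.
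5. Check cross-reactivity and mixed samples.

Hit rate defines the limit because LAMP timing becomes erratic at low copy number. Copies per swab is the useful unit because each pad receives at most about a twelfth of the lysate.

Could the valve sealant inhibit amplification? It amounts to only 30–50 µg of water-insoluble, fairly inert polyester, which should largely stay put when melted, and the toluene should evaporate during drying. It needs no separate study, and your whole-device limit already includes any small effect.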